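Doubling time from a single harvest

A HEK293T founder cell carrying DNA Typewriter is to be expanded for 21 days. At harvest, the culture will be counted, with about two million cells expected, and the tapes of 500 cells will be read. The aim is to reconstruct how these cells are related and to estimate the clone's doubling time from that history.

Estimate the tree's shape and its dates in one analysis. Holding a UPGMA topology fixed while SciPhy re-dates it looks economical, but in this system it more than doubles the growth inferred under a constant-rate model.

Run SciPhy in BEAST 2 with tape-specific editing rates, unequal insertion probabilities and an origin of 21 days. Leave the sampling fraction free. Setting it to 500 over two million pulls growth down by roughly a sixth, leaving the implied population about ten times too small.

Where computing time is short, construct a UPGMA tree from order-aware distances and stretch all branches by 21 divided by the root height. Fit a birth-death-sampling model to those fixed times, again with the fraction free. Expect slightly higher growth than joint inference gives, and avoid quoting node dates, which fall up to several days earlier.

Finally, take r as births minus deaths per cell per day. Two million cells implies r near 0.69, or daily doubling. Confirm that exp(21r) is near the count and ln(2)/r suits HEK293T, then report the doubling time.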